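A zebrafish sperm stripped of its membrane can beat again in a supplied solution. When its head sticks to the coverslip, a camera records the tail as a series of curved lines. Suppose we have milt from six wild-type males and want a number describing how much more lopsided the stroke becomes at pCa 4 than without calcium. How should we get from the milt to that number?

Begin with what produces a trace. Only a beating flagellum supplies one, so usable cells equal cells observed multiplied by the fraction beating steadily. Without a membrane, the motors depend on bath ATP. Raising it increases frequency but decreases that fraction, most sharply in calcium, where 150–200 µM can bring it to zero. Tuning for vigorous motion in EGTA can therefore eliminate half the comparison. It follows that the calcium condition must determine the ATP concentration.

1. Make a base of 30 mM HEPES-NaOH (pH 7.2), 5 mM MgSO₄, 50 mM potassium acetate, 1 mM DTT and 0.5% NP-40.
2. Demembranate in 20 volumes of base plus 0.1 mM EGTA. Hold on ice for no more than an hour.
3. Dilute into 10 volumes of base with 50 µM ATP, 50 µM ADP and either 0.1 mM EGTA or 0.1 mM CaCl₂ (nominally pCa 4). The ADP narrows the spread of frequencies.
4. Repeat at 100, 150 and 200 µM ATP with ADP unchanged, recording fraction beating and frequency separately.
5. Adopt throughout the level that maximizes steady beating in calcium, even if it is slow.

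Next consider shape. Curvature is the rate at which tangent angle θ changes with arc length s. A constant bias κ therefore integrates to a straight line, with the travelling wave superimposed. Across a cycle, the wave roughly averages out, leaving θ(s) = κs + b.

Accordingly, film head-attached cells with free tails at about 100 frames per second, trace at least five frames across one cycle, and fit the pooled angles. Asymmetry is |κ|. Residuals should swing evenly about zero, and skew suggests fitting regions separately. Expect near symmetry in EGTA and slower, more biased strokes in calcium. Report the fraction beating too.

These frequencies are well below physiological ones. The ATP limit is unexplained and rests on little evidence, so titrate afresh for another buffer or species.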